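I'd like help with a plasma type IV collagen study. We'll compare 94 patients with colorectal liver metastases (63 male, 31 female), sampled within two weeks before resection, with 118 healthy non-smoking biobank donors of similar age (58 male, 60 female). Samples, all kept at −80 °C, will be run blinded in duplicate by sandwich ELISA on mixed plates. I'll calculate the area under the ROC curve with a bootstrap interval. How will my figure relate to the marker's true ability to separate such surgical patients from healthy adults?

Your AUC should be a reasonable estimate of how well plasma type IV collagen separates such surgical patients from healthy adults like your donors, with sampling error as the main uncertainty. As a rough guide, expect a 95% interval of about ±0.06 if the AUC is near 0.80, or ±0.04 to 0.05 if it is near 0.90.

The feature I would pause over is the sex balance, since 67% of patients and 49% of controls are male. For that to matter, levels would have to differ substantially by sex, and only the 18-percentage-point excess of men contributes to a shift between the group means. Suppose men ran half a standard deviation higher than women, which would be a sizeable difference. The groups would move apart by about 0.09 standard deviations, raising the AUC by roughly 0.01 to 0.02 for a marker in the range above. If women ran higher, it would fall by a similar amount. Either shift is well inside your interval and could not make a useless marker look good, so the imbalance does not change the interpretation.

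The rest of the design supports taking the figure at face value. Ages are similar, blood is drawn before surgery and wound healing can affect collagen turnover, and both groups are stored at the same temperature. Blinding and mixed plates keep handling at the bench and plate variation from lining up with disease status, while duplicates reduce measurement noise. Because you are evaluating one prespecified marker, with no fitted panel or optimised cutoff, the AUC also has no built-in optimism from overfitting.

Bootstrap by person, resampling patients and controls separately and using each person's mean of the duplicates. Then report the AUC and its interval as the marker's ability to distinguish patients awaiting resection of colorectal liver metastases from healthy non-smokers of similar age.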